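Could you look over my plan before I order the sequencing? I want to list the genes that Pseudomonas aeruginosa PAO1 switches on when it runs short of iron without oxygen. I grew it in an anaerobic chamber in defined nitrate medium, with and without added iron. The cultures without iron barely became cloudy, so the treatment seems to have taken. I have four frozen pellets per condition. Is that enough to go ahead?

A gene list from those pellets could mistake growth arrest for the iron-starvation response. On nitrate, omitting iron nearly stops growth while barely inducing the PrrF small RNAs or pvdS. The likely but unproven reason is that nitrate respiration needs so much iron that deprived cells cannot respond.

Regrow both arms in metal-replete medium with 10 mM nitrate, 5 µM Fe(II) and 1 mM calcium. Give one arm 10 µM calprotectin, an Fe(II)-binding protein that needs the calcium for tight binding, and give the other equal buffer. This should permit growth while raising both transcripts by tens of times or more. Inoculate at OD600 0.05 from a replete preculture, and harvest after about 8 anaerobic hours at 37°C.

Results are mixed between laboratories, so run RT-qPCR on old and new samples before paying for libraries. Sequence the condition in which viable counts rise along with PrrF, feoB and phuR. Check znuA and mntH2 too, because calprotectin also binds zinc, manganese and nickel, and some genes on your list may reflect those metals.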